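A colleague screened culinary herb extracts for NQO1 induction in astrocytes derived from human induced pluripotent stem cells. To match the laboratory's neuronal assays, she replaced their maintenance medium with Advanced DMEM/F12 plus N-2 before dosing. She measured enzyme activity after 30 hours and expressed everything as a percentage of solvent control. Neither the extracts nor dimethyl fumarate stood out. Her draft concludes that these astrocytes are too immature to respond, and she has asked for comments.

Fold induction can reveal an activator only if the control cells have room to increase their activity. Setting solvent wells to 100 percent hides whether that room exists. Advanced DMEM/F12 can lift basal Nrf2 activity in primary human astrocytes to an apparent ceiling, where Keap1-directed compounds should read about the same as solvent. The failed dimethyl fumarate control fits that explanation, so the screen establishes neither immaturity nor inactive extracts.

The evidence for this medium effect is narrow, and it may not extend to stem-cell-derived astrocytes. She can find out as follows.

First, she should plate one batch at screening density and compare maintenance medium, screening medium and Neurobasal with B-27, keeping the original exposure schedule. Each medium needs solvent wells and wells given 40 µM dimethyl fumarate or 10 nM CDDO-Me for about 30 hours. Lysate dilutions will show whether high readings remain linear.

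Second, she should use protein-normalized activities to calculate two ratios. B is solvent activity in a test medium divided by solvent activity in maintenance medium. F is treated activity divided by solvent activity in the same medium. Under a fixed ceiling, doubling the baseline roughly halves F. Good induction in maintenance medium, with high B and F near 1 in screening medium, suggests saturation. Failure in every medium would instead direct attention to the cells, drug stock or assay.

Third, she should confirm that Nrf2 siRNA, but not non-targeting siRNA, abolishes the elevated baseline, because NQO1 does not report on Nrf2 alone.

Finally, if saturation holds, she should change the base, since the responsible ingredient is unknown and repeat plates will not help. Neurobasal with B-27 is the best first bet, provided it gives B near 1 and retains F in her cells. She can then choose replication from the restored response and its variability, and rescreen the extracts. Any later co-culture will need its own check of induction and neuronal differentiation.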